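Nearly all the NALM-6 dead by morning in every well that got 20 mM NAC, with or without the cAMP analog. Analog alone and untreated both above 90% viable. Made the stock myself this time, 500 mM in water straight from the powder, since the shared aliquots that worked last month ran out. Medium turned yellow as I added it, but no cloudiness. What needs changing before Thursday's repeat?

Neutralize the NAC stock. NAC dissolved in water is strongly acidic, and the instant yellowing shows that it overwhelmed the medium's buffer. The shared aliquots had probably been adjusted.

For 10 mL of 500 mM, stir 816 mg into about 7 mL of water and bring it to pH 7.2 to 7.4 with NaOH. Expect roughly 1 mL of 5 M, adding the last portion dropwise. Make up to volume, filter sterilize, and use it fresh or freeze single-use aliquots at −20 °C.

Before Thursday, check that 20 mM leaves the medium's color unchanged, and try 5, 10 and 20 mM overnight on spare cells, with and without the analog. If neutralized 20 mM alone still hurts them, use the highest dose that keeps viability above 90%. If only the combination kills, as NAC with 8-CPT-cAMP can in NALM-6, try 100 µM ascorbate as your scavenger instead.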